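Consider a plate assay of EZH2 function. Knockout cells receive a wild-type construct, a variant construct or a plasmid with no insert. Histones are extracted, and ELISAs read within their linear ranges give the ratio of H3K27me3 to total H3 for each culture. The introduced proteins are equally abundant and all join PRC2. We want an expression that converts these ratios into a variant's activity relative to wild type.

Write a rescued culture's ratio as R = B + aW, where B is background, W is the wild-type contribution and a is fractional activity. Solving for a requires a control with the same B.

The no-insert culture may not qualify. EZH1 protein can increase when EZH2 is absent and subside once active or inactive EZH2 is restored. Allowing for extra methylation C gives R_empty = B + C.

A catalytically dead protein that expresses and assembles normally gives R_dead = B, while R_WT = B + W. We therefore add a dead rescue, such as Y731F, and calculate within each replicate:

a = (R_variant − R_dead)/(R_WT − R_dead).

Substituting R_empty for R_dead instead yields (a − f)/(1 − f), where f = C/W. For f between zero and one, every impaired variant is underestimated. If f were 0.25, a half-active variant would read one third, and a quarter-active variant would read zero.

No general value of f is known, and EZH1's role is inferred from correlation. Measure f as (R_empty − R_dead)/(R_WT − R_dead), and blot EZH1 to check that the rescued cultures have similar levels.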